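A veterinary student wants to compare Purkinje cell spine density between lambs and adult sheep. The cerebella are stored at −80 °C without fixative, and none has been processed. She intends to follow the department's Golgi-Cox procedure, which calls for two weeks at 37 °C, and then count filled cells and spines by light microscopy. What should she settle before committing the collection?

**1. Golgi counts come from the minority of cells that fill with a metal deposit. What can make that sample too thin?**

Incubation temperature can. In human cerebellum frozen without fixation, a month at room temperature shows only about one neuron for every four shown near 0 °C, and at 37 °C spines hardly appear. A few long dendrites can still make the slide look successful. Self-digestion of thawed tissue is one candidate explanation. The cold advantage is not established for sheep, or against two-week incubations, so she needs a small pilot.

**2. How should she run it?**

She should thaw tissue from one animal and cut a few pairs of neighbouring 3 mm slabs. One member of each pair follows the departmental procedure. Its partner goes into a solution containing 1% each of potassium dichromate, potassium chromate and mercuric chloride, which must be handled as toxic. That jar stays in the dark in an ice-water bath, since even 4 °C loses about a fifth of the neurons in the human material. She renews the solution on days 1, 8, 15, 22 and 28 and takes the slabs out on day 30, because stopping halfway sacrifices spines and branches.

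Someone unaware of the treatments then scores neuron number, spine density and dendritic reach at the same depth in every slab. Reach belongs on the list because cold shortens the longest visible dendrites in human cerebellum.

**3. What should she do with the outcome?**

The pilot identifies the better procedure for her sheep without explaining the difference. If both sets look poor, she should check the tissue and reagents. If ice water reveals clearly more and shows enough of each dendrite, she should adopt it. Otherwise she should keep the departmental procedure, provided it stains well. She should then process lambs and adults by the same chosen method.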